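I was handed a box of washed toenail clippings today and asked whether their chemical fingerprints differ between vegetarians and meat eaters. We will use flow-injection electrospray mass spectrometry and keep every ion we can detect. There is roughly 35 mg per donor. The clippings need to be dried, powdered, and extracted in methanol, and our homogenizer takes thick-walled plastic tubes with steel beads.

My first instinct is to do everything in one tube and keep every grain. But beads that shatter nail will also gouge plastic, thick-walled or not, and methanol would extract contaminants from those gouges. With no column, they would enter the source together with my analytes and compete for charge. I could delete their peaks afterward, but I could not rebuild the signals they had suppressed.

So I will mill dry, tare a clean tube, pour in the loose powder without the beads, and note its weight. Only then will I add methanol. Whatever sticks can stay, since scraping or rinsing would bring the contamination along. Each result will be ion intensity divided by milligrams transferred, which takes care of the loss.

I am borrowing a thinly supported precaution from hair analysis, so I need my own check. I will mill empty tubes with beads and compare peak counts and summed signal after direct extraction and after a mock transfer. I will also look for repeating polymer peaks in the nail spectra, in case shavings come across.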